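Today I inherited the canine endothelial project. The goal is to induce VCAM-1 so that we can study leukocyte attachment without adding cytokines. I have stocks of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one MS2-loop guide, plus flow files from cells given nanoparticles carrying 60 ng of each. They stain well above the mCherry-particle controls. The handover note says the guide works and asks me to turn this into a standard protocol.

Do I actually know that it works? MPH in excess can turn on a promoter without a targeting guide, and mCherry particles wouldn't reveal that. VCAM-1 responds to NF-κB, which makes me more wary. I'll mark those files inconclusive and order a scrambled guide with MS2 loops.

Halving MPH would barely touch the surplus. My starting point should be 0.8 : 0.00625 : 1 by mass, so about 80 ng dCas9-VP64, just 0.6 ng MPH and 100 ng guide for 100,000 cells. Support for that ratio is slim and comes from human lines, so I need my own curve.

I'll package the RNAs individually, because diluting the old particles keeps the same imbalance. Only MPH will change, spanning 100 ng to 0.1 ng and zero, with both guides at each level. I'll plot targeting minus scrambled percent positive and take the lowest level near the peak where scrambled still looks untreated.

Then I'll co-encapsulate, vary the total dose and recheck scrambled. If it creeps up, I'll lower MPH and test it alone before writing the protocol.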